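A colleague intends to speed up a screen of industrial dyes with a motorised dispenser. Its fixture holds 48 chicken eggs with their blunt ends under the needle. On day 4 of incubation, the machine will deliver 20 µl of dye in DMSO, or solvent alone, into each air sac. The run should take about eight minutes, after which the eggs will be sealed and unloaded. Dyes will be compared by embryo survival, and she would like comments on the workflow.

Filling the fixture and unloading at the end is the normal way to automate, but it leaves dosed eggs standing for eight minutes or more. Bench experience with early chick embryos is clear that a few upright minutes after DMSO injection into the air sac bring extra deaths. Precise dispensing does nothing to remove that interval. Dyes early in the run would also wait longest and could seem the most harmful. Shuffling positions would spread the losses around without preventing them.

She should use the dispenser in single-shot mode. The eggs should come from horizontal incubation and remain flat until their turn. She should place one under the needle, dispense onto the inner shell membrane, seal it with melted paraffin and move it straight to a horizontal rack. The next egg is loaded only after that, and incubation continues with the eggs on their sides and turning.

A weaker DMSO solution is no dependable shortcut, since it is unresolved whether the solvent or physical strain does the damage. I recommend approving the dispenser for one egg per cycle.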